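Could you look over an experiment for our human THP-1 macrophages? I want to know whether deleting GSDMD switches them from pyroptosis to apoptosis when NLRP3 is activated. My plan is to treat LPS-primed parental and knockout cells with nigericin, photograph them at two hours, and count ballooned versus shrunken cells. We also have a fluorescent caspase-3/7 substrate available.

In GSDMD-deficient mouse macrophages, nigericin can produce ballooning despite active apoptotic caspases, whereas ATP produces shrinkage. Findings vary among labs, and human cells need their own test.

Film both lines with nigericin, 5 mM ATP, ATP plus an NLRP3 inhibitor, and LPS alone. Pyroptotic cells also activate your substrate, so use only its lead over propidium iodide entry as support.

Keep nigericin if knockouts shrink and fluoresce well before leaking. If substrate-positive knockouts balloon with nigericin but shrink with ATP, and the inhibitor stops lasting fragmentation, count shapes using ATP.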